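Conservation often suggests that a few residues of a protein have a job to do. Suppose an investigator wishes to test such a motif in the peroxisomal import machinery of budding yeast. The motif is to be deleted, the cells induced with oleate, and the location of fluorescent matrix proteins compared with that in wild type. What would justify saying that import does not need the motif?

Normal localization is insufficient, because an abundant carrier can conceal a faulty pathway. The established example is the Pex13 KPWE deletion in oleate-induced Saccharomyces cerevisiae. Its PTS2 import appears intact at native Pex7 levels and is severely impaired at about one tenth of them, where wild type remains competent. For other motifs the same behavior is only a possibility, and the same reduction is the first test to apply.

The investigator inserts a tetracycline-responsive riboswitch just before the PEX7 start codon in mutant and wild type, then induces with 250 µM tetracycline present. Both strains are imaged at native and reduced Pex7, with POT1–GFP reporting PTS2 import and RFP–FOX2 reporting PTS1 import. Immunoblots of those cultures must show comparable depletion. If wild type also fails, the reduction should be weakened.

Fractionation supplies a second test. Even at native expression, the KPWE mutant holds excess Pex7 in its membrane pellet relative to total, possibly because the carrier leaves the matrix inefficiently.

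When depletion disrupts only the mutant's PTS2 cargo, the motif should be described as required under limiting carrier.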